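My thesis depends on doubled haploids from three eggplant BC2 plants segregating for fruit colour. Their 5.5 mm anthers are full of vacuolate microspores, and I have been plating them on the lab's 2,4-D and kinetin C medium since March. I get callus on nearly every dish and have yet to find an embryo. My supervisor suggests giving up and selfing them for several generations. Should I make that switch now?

Self a few flowers as insurance, but give the anthers six weeks on a different induction medium. Your staging sounds right, and the medium itself can tip such anthers towards callus or embryos. Months of callus on C therefore do not rule these plants out.

Pour plates containing 2 mg/L zeatin riboside, 15 g/L sucrose, 2.2 g/L MS with vitamins and 7 g/L Gelrite, and add no auxin. Refrigerate buds at 4 °C for 24 hours, sterilise their surfaces, and lay the anthers hollow side down. For each donor, set up 15 anthers in triplicate, with matching C controls. After eight days unlit at 35 °C, move them to 25 °C and 16 hours of soft light per day. Following induction, subculture onto R medium every 15 days.

Keep distinct counts of callus and embryos. If it works, you could have torpedo or cotyledonary embryos in a month. This has been shown in just one family, so judge by your own plates. Before calling any regenerant a doubled haploid, check its ploidy and marker homozygosity.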